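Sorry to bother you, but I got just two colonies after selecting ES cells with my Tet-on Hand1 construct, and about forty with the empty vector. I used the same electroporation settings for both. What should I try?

I'd first suspect leaky Hand1 expression. Hand1 pushes mouse ES cells toward trophoblast giant cells, which stop dividing, so even a little expression can cost you colonies. One electroporation can't distinguish that from a poor DNA prep, though, so I'd tackle both in the repeat.

1. Reduce the leak. Keep dox out during selection and use tetracycline-tested serum, or 2i/LIF if your line tolerates it. If this is piggyBac, try a third to a fifth as much transposon DNA, since fewer copies give less background. Large, flat cells lingering on the Hand1 plate would support this explanation.
2. Check the DNA. Make a fresh endotoxin-free prep, confirm its concentration on a gel, and get whole-plasmid sequencing to check the resistance cassette and any transposon ends. Compare equal molar amounts of the two plasmids, although Hand1 is too small for size alone to explain a twentyfold drop.
3. Improve the overall yield, as forty colonies is modest too. Use healthy, subconfluent cells, scale up two to threefold, and allow 48 hours before selecting at the lowest dose that kills untransfected cells.

To tell these apart, run Hand1 and the empty vector side by side, each with a little constitutive GFP plasmid, plus a no-DNA control. Poor survival or little GFP the next day points to the prep. Similar GFP followed by loss of Hand1 colonies points to leak, provided the sequence is right.

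Expand your two colonies meanwhile, since one good clone may be enough to get started. Test each with and without 1 µg/ml dox for 24 to 48 hours, checking Hand1 induction and that the uninduced cells retain Oct4. Survivors may have a silenced or broken insert, so don't rely on drug resistance alone.

If the repeat also fails, move to a tighter promoter such as TRE3G if you aren't using it already, or a single-copy targeted insertion at Col1a1. Adding a degron to Hand1 is a further option for stubborn leak.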